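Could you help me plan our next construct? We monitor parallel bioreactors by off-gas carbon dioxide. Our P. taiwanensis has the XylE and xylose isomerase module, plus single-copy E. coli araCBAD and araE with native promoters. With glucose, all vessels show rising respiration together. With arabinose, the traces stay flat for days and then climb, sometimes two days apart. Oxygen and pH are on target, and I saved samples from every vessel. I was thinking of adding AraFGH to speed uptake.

Test removing AraE before you add AraFGH. Staggered respiration suggests that mutants are taking over each vessel. Your background can already admit arabinose, and araE can be harmful despite its low copy number and native promoter. Your glucose runs would not show that.

1. Recover colonies from each arabinose vessel and retest them beside the original stock. Look for an inherited, prompt start.
2. Sequence their cassettes. Independent stops or frameshifts in araE would favor removing it. For a missense change, delete the affected gene to see whether it remains necessary.
3. Build araCBAD alone in the unevolved parent, retaining the divergent promoter region and omitting araE with its promoter.
4. Run that strain beside the isolates and the original for up to a week. Take OD samples alongside the gas readings, and accept the explanation if the rebuild matches the isolates in both lag and growth rate.

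That last check matters because laboratories have had differing outcomes. I have no evidence on AraFGH here. If the minimal cassette fails, try weak, graded transporter expression in separate variants.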